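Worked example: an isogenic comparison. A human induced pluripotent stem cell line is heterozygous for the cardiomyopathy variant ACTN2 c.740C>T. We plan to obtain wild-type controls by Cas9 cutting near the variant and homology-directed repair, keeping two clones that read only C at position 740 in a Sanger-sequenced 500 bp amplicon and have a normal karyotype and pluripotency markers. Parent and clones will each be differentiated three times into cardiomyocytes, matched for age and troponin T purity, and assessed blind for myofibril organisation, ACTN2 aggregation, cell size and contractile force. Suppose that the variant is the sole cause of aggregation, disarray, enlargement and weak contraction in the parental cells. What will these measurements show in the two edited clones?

Let's start with what reading only C tells us: every allele that amplified carries C. We get that trace from true correction, but also when a deletion removes a primer site on the mutant allele, or a large insertion prevents its amplification. Our primers sit roughly 250 bp from the cut, repair lesions can span kilobases, and karyotyping resolves only about 5–10 Mb.

Now we compare rates. As rough estimates, precise repair might occur in 5–20% of cells and allele-hiding damage in 2–10%. Our screen selects both, so perhaps a quarter of passing clones are impostors, giving roughly a 40–45% chance that at least one of our two is affected. Repeating differentiations cannot reveal the genotype.

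A truly corrected clone will show little aggregation, organised myofibrils, smaller cells and stronger contraction. A clone with one disabled allele should lose the mutant-driven aggregates, but reduced α-actinin-2 could leave disarray, enlargement or weakness, falsely suggesting that the variant did not cause them.

So we cannot yet promise rescue in both clones. Before differentiating, we should establish two intact alleles by copy-number ddPCR and long-range sequencing, including flanking heterozygous SNPs to exclude loss of heterozygosity. In clones that pass, we expect all four measurements to normalise.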